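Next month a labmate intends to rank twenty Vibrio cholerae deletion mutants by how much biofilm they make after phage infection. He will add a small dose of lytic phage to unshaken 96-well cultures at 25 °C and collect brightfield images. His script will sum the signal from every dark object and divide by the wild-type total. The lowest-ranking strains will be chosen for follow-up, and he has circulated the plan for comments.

Brightfield scores arise when material in a well dims the transmitted light enough to pass a threshold. The script cannot tell what holds that material together. Under these conditions, at least one phage causes certain biofilm-defective mutants to form aggregates absent from wild type, even without the matrix polysaccharide VPS. Any that enter his masks will be credited as biofilm. Whether this would hide a defective mutant remains an open question.

The plan needs infected ∆vpsL, which makes no VPS. He should image a few wells of it and wild type throughout a run, then inspect masks made with and without an area cap. If the uncapped null is negligible beside wild type, his script can stand. If not, he should remove objects above a cutoff lying between wild-type biofilms and the null's aggregates, in all wells. If no such cutoff exists, he should label matrix. A matrix-gene luciferase reporter can cross-check the order at the level of promoter activity.

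He should rank the twenty mutants only after the infected null reads near zero with wild-type biofilm still counted.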